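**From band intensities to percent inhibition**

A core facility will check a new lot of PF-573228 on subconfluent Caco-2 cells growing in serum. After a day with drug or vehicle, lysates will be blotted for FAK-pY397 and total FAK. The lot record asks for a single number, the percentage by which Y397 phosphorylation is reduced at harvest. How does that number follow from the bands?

Let a lane contain an amount F of FAK, of which a fraction f is phosphorylated at Y397. Within the linear range, the background-subtracted signals are P = a × f × F for pY397 and T = b × F for total FAK, where a and b depend on the antibodies and detection.

The ratio R = P/T = (a/b) × f removes the amount loaded. For samples processed on the same blot, a/b also cancels, giving R(drug)/R(vehicle) = f(drug)/f(vehicle). Therefore:

Percent reduction = 100 × [1 − R(drug)/R(vehicle)].

Substituting phospho-ERK as a proxy would be misleading, since 10 µM of this drug raises it in such cultures. ERK results vary between labs, so a claim about ERK needs its own early and late check. This record, however, asks only about FAK's own site at harvest, and that signal falls as expected after a day.

Run the endpoint samples together, apply the formula to each independent drug and vehicle pair, and enter the mean in the lot record.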